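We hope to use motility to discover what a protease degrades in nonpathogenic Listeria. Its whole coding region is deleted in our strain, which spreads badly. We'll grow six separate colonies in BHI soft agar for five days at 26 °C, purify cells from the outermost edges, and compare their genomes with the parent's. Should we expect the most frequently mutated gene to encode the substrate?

Most people would worry about simple revertants, but with the entire coding region gone you won't get any. I'm more interested in the fact that your prize goes to whoever travels farthest, a contest that normal cells could also improve at. Winners of such contests often owe something to changes unrelated to their original handicap, and those changes can pile up in a single gene.

For you, relief might come from damaging the substrate or any of several genes needed to make it, while extra speed might keep coming from one flagellar gene. Even motile wild-type Listeria can acquire fliM switch mutations in that time, probably because they aid spreading. A six-out-of-six hit could send you off doing degradation assays on an irrelevant protein.

Put two or more independent wild-type colonies through those same five days, and sequence purified edge isolates along with their unselected parent. Regard genes newly mutated in both strains as likely responses to the agar. Then ask whether the changes peculiar to the protease mutant meet in one operon or pathway, and seek your substrate there.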